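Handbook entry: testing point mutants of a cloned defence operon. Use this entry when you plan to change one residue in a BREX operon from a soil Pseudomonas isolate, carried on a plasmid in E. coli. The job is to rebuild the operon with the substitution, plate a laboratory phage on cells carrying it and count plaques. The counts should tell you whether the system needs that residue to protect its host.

Transform the finished assembly directly into a strain known to maintain the active operon, and sequence the whole plasmid before counting any plaques. BrxL-mutant assemblies of the Acinetobacter sp. 394 BREX operon on pACYC can come back inactivated in nearly every DH10B clone, while ER2683 yields intact ones. The host is the likeliest cause, though assembly quality could also be responsible. For our operon, that experience is a reason to check the strain.

1. Choose a host in which the wild-type plasmid keeps both its sequence and its protection. A strain that suits one operon may not suit another.
2. Make and verify the substitution in a plasmid holding only the target gene. An ordinary cloning strain will do if that gene is harmless alone.
3. Amplify the edited gene, and amplify the remainder of the operon plasmid as two overlapping fragments. Gel-purify all three to remove unwanted products.
4. Join them by Gibson assembly and put the reaction straight into the chosen host, since damage acquired in an intermediate strain would travel with the plasmid. For chloramphenicol-resistant pACYC, select at 25 µg/mL.
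5. Sequence entire plasmids from several colonies. A lesion far from the edit and junctions can abolish defence and make a dispensable residue look essential.
6. If clones are repeatedly defective, or you need a cloning strain, divide one assembly between that strain and your chosen host. Do the same with verified wild-type plasmid, and sequence several whole plasmids per group. Damage in just one strain implicates that host. Damage in just the assembly, in both strains, implicates the fragments or the substitution.
7. Run plaque assays in at least three biological replicates beside wild type, empty vector and a target-gene deletion, so that you can place the mutant against each. Divide the empty-vector titre by the test titre to obtain fold protection.

Report only fully verified clones, and freeze them in the host that kept them intact.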